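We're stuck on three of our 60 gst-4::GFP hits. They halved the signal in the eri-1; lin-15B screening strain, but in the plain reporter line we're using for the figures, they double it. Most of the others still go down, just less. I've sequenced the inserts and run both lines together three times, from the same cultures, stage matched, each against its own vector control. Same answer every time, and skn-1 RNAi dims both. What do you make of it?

The reversal looks real. Hits from enhanced strains often weaken in wild type, but a few can flip. My best bet is knockdown depth. Partial loss of something essential, such as the proteasome, can activate SKN-1, while severe loss leaves worms too sick to make GFP. Alternatively, enhanced RNAi reaches neurons, where a gene may oppose its role elsewhere, or eri-1 or lin-15B changes the response, possibly through transgene silencing.

- Look for small or sick worms, then dilute each clone with vector bacteria to 50%, 25% and 10% in the screening strain. A switch from dim to bright supports dose.
- Measure endogenous gst-4 by qPCR in both lines. If it rises while GFP falls, suspect silencing or impaired translation, and check an unrelated GFP reporter.
- If neither explains it, compare gut-restricted with neuronal knockdown, and test the reporter in each single mutant for a genetic interaction.

Meanwhile, report these three separately with both results, and check mutant alleles before calling them positive or negative regulators.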